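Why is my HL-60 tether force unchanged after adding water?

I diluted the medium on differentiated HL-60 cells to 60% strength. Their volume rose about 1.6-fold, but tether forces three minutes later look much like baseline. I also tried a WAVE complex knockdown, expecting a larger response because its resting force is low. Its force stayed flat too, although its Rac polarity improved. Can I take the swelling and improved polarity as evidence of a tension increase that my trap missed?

Your swelling requires only about 37% more apparent area, from A/A₀ = (V/V₀)^(2/3), while neutrophils carry roughly 100% extra in folds. Those folds can apparently open at nearly constant tension, so a force ratio around 1.0 is the expected result. A low baseline does not imply a bigger response, and improved polarity does not show that tension rose.

To make the result convincing, compare each cell with itself, add an isotonic sham, and measure volume at matching times on the same coating. Decide what increase would matter, then gather enough pairs for your confidence interval to exclude it. At fixed bending rigidity, apparent tension scales with force squared. Test the trap by confirming that Arp2/3 inhibition lowers force in wild-type cells.

For the Rac effect, consider curvature, cell shape and osmotic side effects, and see whether confinement reproduces it.

Not every lab finds a flat response, and you could have missed a brief rise, so check earlier times as well. Stronger dilutions may raise force, provided the cells stay intact.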